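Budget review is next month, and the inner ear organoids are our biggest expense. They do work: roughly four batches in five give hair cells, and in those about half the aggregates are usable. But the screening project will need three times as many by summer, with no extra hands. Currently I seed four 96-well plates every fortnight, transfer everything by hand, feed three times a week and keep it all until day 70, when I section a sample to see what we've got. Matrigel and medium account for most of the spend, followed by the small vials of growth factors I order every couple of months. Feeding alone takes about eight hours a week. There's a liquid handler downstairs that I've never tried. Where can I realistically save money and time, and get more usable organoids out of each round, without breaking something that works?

I'd cull early and cut feeding labour first, then seed more. Only about 40% of what you seed is usable, so even reaching 60% would mean doubling to eight plates.

1. Drop failed batches around days 18 to 25, using vesicle morphology and PAX2/PAX8 staining of a few aggregates. Score two or three batches without discarding first, to confirm this predicts day 70.
2. Remove poor aggregates at the same checkpoint. Together, these culls could roughly halve late feeding per plate seeded.
3. Pool survivors in low-attachment dishes on an orbital shaker, and trial twice-weekly feeds with more volume, watching for fusion and yellowing.
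4. Test half your Matrigel concentration after day 12, or dilute Matrigel in place of droplets if you embed. Leave induction alone.
5. Buy growth factors in bulk, freeze single-use aliquots and reserve one tested Matrigel lot. BMP4 potency varies between lots, so keep six months' supply of one at −80°C. Titrate each new lot from 0 to 20 ng/mL, aiming for a day 3 outer epithelium about 36 µm thick (more BMP4 thins it). That target may not hold in every lab, so check it against your good batches.
6. Try the liquid handler for 96-well feeds if it runs sterile, practising slow, off-centre aspiration on spare aggregates. Otherwise, use an electronic multichannel, with wide-bore tips for transfers.

Test changes on split batches, one per arm, starting now because each readout takes ten weeks. A bank of cells at a proven passage should also reduce failed batches.

For the review, present cost per usable organoid and request some increase, since savings probably won't cover tripling. Also ask whether the screen could use younger organoids.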